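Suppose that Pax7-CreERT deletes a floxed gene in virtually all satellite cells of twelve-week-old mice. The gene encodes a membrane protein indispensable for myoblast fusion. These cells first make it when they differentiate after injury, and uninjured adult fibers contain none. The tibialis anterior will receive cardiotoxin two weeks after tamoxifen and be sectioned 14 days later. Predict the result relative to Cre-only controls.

**Model answer.** The prediction treats loss of a source as loss of function. That can fail when product made beforehand keeps working, so that the disabled system performs almost normally. With CaMKII, protein can apparently remain in quiescent satellite cells three months after deletion. It is therefore tested at a second injury, after a first regeneration and confirmation of depletion.

Carryover needs an existing stock, and this muscle has none. The gene is excised before the cells would begin making its product, and the old fibers have none to contribute. Differentiating myoblasts will lack the protein from the outset.

The single injury should therefore reveal the defect. Expect controls to rebuild centrally nucleated fibers by day 14, while deleted muscle shows severely impaired fusion and few, small regenerated fibers.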